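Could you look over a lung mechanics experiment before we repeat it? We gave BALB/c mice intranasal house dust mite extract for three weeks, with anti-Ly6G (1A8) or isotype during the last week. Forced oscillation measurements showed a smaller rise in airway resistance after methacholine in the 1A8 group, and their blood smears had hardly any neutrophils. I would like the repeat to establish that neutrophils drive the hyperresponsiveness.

Build the repeat around a lung eosinophil count. In allergic lungs, many eosinophils can carry Ly6G and disappear with 1A8, so your resistance curves could reflect the loss of either granulocyte. How often this happens varies by model, so stain eosinophils from challenged mice that never received 1A8, against a fluorescence-minus-one control.

After ventilation, digest the lungs and obtain absolute eosinophil, neutrophil and CD4 T cell numbers. Leave Ly6G out of the gating, because injected antibody masks it and a Ly6G-negative gate excludes the eosinophils at risk. Take eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and confirm on cytospins. Percent loss is 100 × (1 − treated count / isotype count).

If eosinophils hold steady, your interpretation is supported. If they drop, ventilate anti-CCR3 and matching isotype groups too, verifying that anti-CCR3 spares neutrophils and removes at least as many eosinophils as 1A8. Unchanged resistance then points to neutrophils. Lower resistance leaves the question open until you test 1A8 in mice already lacking eosinophils.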